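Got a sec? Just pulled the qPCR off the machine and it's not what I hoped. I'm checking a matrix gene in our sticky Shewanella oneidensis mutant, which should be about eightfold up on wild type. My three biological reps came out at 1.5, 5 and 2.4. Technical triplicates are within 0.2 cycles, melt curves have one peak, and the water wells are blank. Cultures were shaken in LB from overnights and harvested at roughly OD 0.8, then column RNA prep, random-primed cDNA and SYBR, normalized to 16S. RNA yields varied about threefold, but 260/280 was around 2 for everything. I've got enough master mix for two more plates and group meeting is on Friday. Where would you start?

I'd start with the raw 16S Cq values, which costs no master mix. Your technical replicates are tight, so the spread arose before the qPCR, and normalization is my first suspect. 16S is so abundant that it often comes up before cycle 10, where baseline correction becomes unreliable. With equal RNA input, it should agree within about half a cycle across samples. If you loaded equal volumes into the reverse transcription, the richest preps may also have overloaded it. In that case, remake the cDNA from equal masses, say 500 ng.

Next is genomic DNA, since you don't mention DNase. Columns let some through, and it can inflate a weak wild-type signal and shrink your fold change. Blank water wells and single melt peaks don't exclude it. Use the first plate to run no-RT controls for all six samples, plus a cDNA dilution series for both primer pairs. You want the controls at least five cycles later than the samples and efficiencies around 90 to 110%. If the controls come up early, treat the RNA with DNase and remake the cDNA.

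The third candidate is the harvest. Shewanella in LB can be oxygen limited by OD 0.8, and clumping makes the mutant's OD misleading, so your cultures may have been in different states. The highest expressers may also be stuck to the flask. If the first plate looks clean, regrow the strains side by side in flasks filled to a tenth of their volume, matching the conditions behind the eightfold figure, and harvest into RNA stabilizer, clumps included. Start overnights today from separate, fresh colonies to keep that option open. If the matrix is costly, suppressors that make less could spread even overnight and dilute your signal. That may not apply to your mutant, but if its colonies look distinctive, plate the inoculum and harvest and count how many resemble wild type.

Save the second plate for the corrected comparison, with cDNA diluted about 1:1000 for 16S and a second reference such as recA or gyrB if you have primers. For Friday, show the individual points on a log scale. All three are up, with a geometric mean of about 2.6-fold, which is a reasonable preliminary result.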